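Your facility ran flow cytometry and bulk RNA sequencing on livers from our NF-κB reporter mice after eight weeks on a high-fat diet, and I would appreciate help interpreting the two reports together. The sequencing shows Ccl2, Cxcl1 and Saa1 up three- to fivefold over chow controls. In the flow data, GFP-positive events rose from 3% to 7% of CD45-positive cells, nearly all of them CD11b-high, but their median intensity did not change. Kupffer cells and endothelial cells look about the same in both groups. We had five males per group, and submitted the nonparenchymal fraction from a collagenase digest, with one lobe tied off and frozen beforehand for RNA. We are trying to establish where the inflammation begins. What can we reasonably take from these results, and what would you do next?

The results support mild liver inflammation, probably with myeloid recruitment, but they cannot show where it begins. The main gap is hepatocytes, which were in the sequenced lobe but largely discarded from the flow sample. Saa1 is predominantly a hepatocyte transcript, and hepatocytes also make Cxcl1 and Ccl2, so they are my leading candidate for the RNA signal. They could still be responding to cytokines from Kupffer cells or adipose tissue.

The rise from 3% to 7% may simply reflect the arrival of monocytes or neutrophils that already express GFP. Unchanged intensity fits that, although the median within a positive gate is an insensitive measure. In the existing files, compare each subset's abundance and GFP-positive fraction, mouse by mouse, using cells per gram if counts are available. More CD11b-high cells with the same positive fraction favours recruitment, while a higher fraction within a defined subset suggests activation. Increased Ccr2, Ly6c2 or S100a8 in the sequencing would also support recruitment. Kupffer and endothelial cells remain candidates, because reporters can miss weak activation and digestion recovers Kupffer cells poorly.

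Next, I would run RNAscope for Ccl2, Cxcl1, Saa1 and Nfkbia on any remaining intact tissue, with HNF4α, CLEC4F and CD11b staining across adjacent sections. That locates the response without relying on the reporter or the digest.

To establish the order, sample at roughly one, two, four and eight weeks, with five or six mice per diet at each point. Fix a lobe before digestion, and keep the hepatocyte pellet from the 50 g spin for qPCR alongside sorted Kupffer cells, endothelium and monocytes. Check the floating layer too, since fatty hepatocytes may not pellet, and include a reporter-negative mouse on each diet to control for autofluorescence. Bank epididymal fat, which often becomes inflamed before the liver.

If hepatocytes respond first, deleting Ikbkb or Rela in floxed mice with AAV8-TBG-Cre would test whether their NF-κB signalling drives the recruitment.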